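Why would cells respond when given nothing? Spleen cells from certain immunized mice release cytokine in a proprietary medium without any test peptide, possibly because an ingredient resembles what they were primed against. Subtracting this background may understate their real response.

Neuron-like cells carrying an introduced dopamine receptor extend outgrowths without any drug, probably stimulated by dopamine that they secrete. An added stimulant then seems feeble. In each case, the control appears to be getting a version of the treatment.

**Exercise**

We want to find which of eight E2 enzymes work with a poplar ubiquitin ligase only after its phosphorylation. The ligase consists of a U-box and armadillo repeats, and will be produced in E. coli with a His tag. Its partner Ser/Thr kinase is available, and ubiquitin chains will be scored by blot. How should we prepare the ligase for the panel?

**Solution**

The panel needs an unstimulated reference, and prior stimulation from any source erodes the contrast. Bacterial kinases could act as the medium or secreted dopamine does, so that phosphate-dependent pairings would be scored as unconditional.

Despite lacking a kinase domain, a ligase can apparently acquire activating Ser/Thr phosphate in E. coli. Whether this one does needs checking, and washing cannot remove it. Incubate with lambda phosphatase and 1 mM MnCl₂ for two hours at 30°C, then repurify. Rephosphorylate half with kinase and 0.2 mM ATP for an hour. Verify both by phospho-blot, and run them against every E2 beside as-purified and mock-treated ligase. Look for pairings that fade with phosphatase and return with kinase.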